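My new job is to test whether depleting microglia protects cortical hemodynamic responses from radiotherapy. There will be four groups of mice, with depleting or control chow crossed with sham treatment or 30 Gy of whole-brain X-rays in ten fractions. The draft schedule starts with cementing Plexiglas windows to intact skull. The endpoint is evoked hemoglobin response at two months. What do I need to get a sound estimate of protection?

Hemoglobin responses are calculated from light reflected back through skull, cement and plastic, so my estimate of protection depends on that path. X-rays can worsen the optics of an implanted Plexiglas window. Support for that is no firmer than anecdote, but it would matter here. Both irradiated groups could appear impaired even if depletion protected the brain, and I might discard a useful treatment. Neither sham group would reveal the error, having unirradiated windows.

The endpoint compares groups, so I can do without pretreatment images. I'll randomize age-matched mice to all four arms and move surgery to after the last fraction, leaving time for recovery and a week of acclimation. Animal and window ages will match at imaging.

This might not remove everything, since radiation could be altering the bone or tissue beneath. I'll therefore track clarity, reflectance and vessel sharpness at fixed settings.

I'll implant afterwards and, provided the optics match across arms, estimate protection as the radiation deficit on control chow minus the deficit on depleting chow.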